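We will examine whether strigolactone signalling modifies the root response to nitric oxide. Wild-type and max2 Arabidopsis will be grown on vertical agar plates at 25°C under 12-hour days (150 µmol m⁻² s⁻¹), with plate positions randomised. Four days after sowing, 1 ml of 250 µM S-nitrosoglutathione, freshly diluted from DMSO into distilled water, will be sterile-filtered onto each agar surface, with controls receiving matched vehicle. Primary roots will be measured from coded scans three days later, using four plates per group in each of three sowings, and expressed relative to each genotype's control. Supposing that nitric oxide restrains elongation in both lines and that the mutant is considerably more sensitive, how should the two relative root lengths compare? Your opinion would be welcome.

If I imagine this ending with no difference despite healthy controls, I first suspect delivery, since vehicle plates cannot show whether nitric oxide was ever released. But S-nitrosoglutathione decomposes under light and with trace metals, and it also transfers its nitroso group directly to thiols. A fresh solution on illuminated plates at 25°C is very unlikely to be inert. Diffusion into roughly 25 ml of agar would eventually dilute it to about 10 µM, but the surface roots meet a much stronger dose first, and both genotypes receive the same declining pulse.

I also wonder about the four days of growth before treatment. That length is included in the final measurement, so it pulls both ratios towards one. However, those days include germination, and much of the final root should form afterwards. The genotypes would need very different growth schedules to conceal a considerable difference in sensitivity, which I think unlikely.

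I therefore expect both relative root lengths to fall below 100%, with max2 clearly lower than wild type. Normalising each line to its own control accounts for their baseline difference, so the lower max2 value would reflect its greater sensitivity.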